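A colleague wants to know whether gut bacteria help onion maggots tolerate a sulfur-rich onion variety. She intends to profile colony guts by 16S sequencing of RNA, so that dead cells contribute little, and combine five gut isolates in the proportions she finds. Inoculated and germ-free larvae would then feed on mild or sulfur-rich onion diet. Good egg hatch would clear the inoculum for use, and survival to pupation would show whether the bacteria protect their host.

This plan could make the normal gut bacteria look like a burden on either diet. In onion maggots, a mixture that follows RNA proportions cuts survival to roughly a quarter of the natural level, below even that of germ-free larvae. The same strains in DNA proportions support normal survival. Her answer about sulfur tolerance would therefore rest on harm introduced by her recipe. The hatch check would give no warning, because eggs hatch normally even with the harmful mixture.

The most important change is to take the ratios from gut DNA, despite its dead cells. She should grow the isolates separately, bring each to the same density, chosen from plate counts of the feeding substrate, and combine volumes according to their DNA shares.

DNA and RNA comparisons do not agree across labs, so she should first rear three groups on ordinary diet: mixture, natural community and germ-free. Survival below the germ-free group would mean active harm. If the mixture falls short of natural survival or weight, she should adjust its ratios or members. If it matches both, she should start the sulfur comparison.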